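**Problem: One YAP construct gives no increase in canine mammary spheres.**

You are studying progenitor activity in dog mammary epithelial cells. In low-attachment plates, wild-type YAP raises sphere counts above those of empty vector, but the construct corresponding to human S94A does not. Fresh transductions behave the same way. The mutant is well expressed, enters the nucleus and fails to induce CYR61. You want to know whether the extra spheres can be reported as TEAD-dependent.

**Action:** Knock down TEAD in cells expressing wild-type YAP, and base the conclusion on that experiment.

**Reason:** The surface altered by S94A serves more than one partner, including serum response factor (SRF). The mutant can therefore lose sphere-promoting activity even where removing TEAD would increase spheres. Good expression, nuclear entry and loss of CYR61 induction say nothing about which other interactions were damaged.

**Procedure:**

1. Measure TEAD1 through TEAD4 in your cells. Target all expressed paralogs together with stable shRNAs matched to the canine transcripts.
2. Prepare vector and wild-type YAP cultures, each with control or TEAD shRNA. Add an SRF shRNA pair if you can. Avoid hyperactive YAP, because anchorage-independent growth can confound the counts.
3. Verify that CYR61 and ANKRD1 fall and that the cells remain healthy. If these transcripts persist, the test is uninformative. CTGF is unsuitable because both TEAD and SRF regulate it.
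4. Count spheres and calculate (YAP minus vector under knockdown) / (YAP minus vector under control shRNA). Check the raw counts for a shifted vector baseline.
5. Take a value near zero as support for a TEAD requirement, and a value near or above one as evidence against it. Anything between suggests partial dependence or incomplete depletion.
6. Restore shRNA-resistant TEAD to check specificity. Include versions unable to bind DNA or YAP to see whether the transcriptional complex is involved.
7. If TEAD is dispensable, look for transcription factor target sets enriched among genes induced within hours of YAP activation. Deplete each candidate, then test whether S94A weakens its association with YAP and whether its loss lowers YAP occupancy at target promoters.

**Limits:** Evidence for the SRF route is thin and comes from basal-type mammary cells, so use the SRF arm to check it in your canine cultures. Knockdown cannot exclude a contribution from residual TEAD.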